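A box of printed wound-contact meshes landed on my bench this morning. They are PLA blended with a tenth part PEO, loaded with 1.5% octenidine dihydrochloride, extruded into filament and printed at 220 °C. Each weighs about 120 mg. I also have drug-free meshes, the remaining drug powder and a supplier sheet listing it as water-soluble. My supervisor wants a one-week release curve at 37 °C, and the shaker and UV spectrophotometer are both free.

First I must measure the solubility of drug that has been heated as the meshes were. Around 220 °C, octenidine can turn sparingly soluble while staying antimicrobial, so the supplier sheet may no longer apply. Water could show almost nothing from a mesh able to give up most of its load.

I'll put some powder through the extrusion heating, then five minutes at 220 °C, and find its solubility at 37 °C in 20 g Tween 20 plus 980 g water. The volume must be at least three times the load divided by that solubility. For 1.8 mg in 20 mL, I need 0.27 mg/mL.

Then I'll shake weighed meshes in that medium at 100 rpm, replacing each 1 mL sample and correcting for the drug withdrawn. Readings at 280 nm need standards in each medium and drug-free mesh blanks.

Water and simulated wound fluid will run alongside, since Tween probably overstates wound delivery. The evidence for this approach is thin, so I'll extract the spent meshes to check the totals.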